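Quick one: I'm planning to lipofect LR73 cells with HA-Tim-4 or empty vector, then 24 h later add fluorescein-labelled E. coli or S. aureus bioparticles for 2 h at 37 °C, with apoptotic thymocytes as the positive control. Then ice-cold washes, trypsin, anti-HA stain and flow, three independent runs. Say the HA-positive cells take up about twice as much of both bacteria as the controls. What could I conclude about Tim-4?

The number from the cytometer is fluorescein still associated with a cell after harvest. Each particle can remain free, stick to the surface or be engulfed. Cold washes remove free particles, and trypsin releases many that are tethered by proteins. Any that remain outside will count in full, whereas engulfed particles dim as phagosomes acidify, so surface binding is weighted more heavily than its numbers suggest. To explain the whole doubling, however, the extra particles would have to resist both treatments and stay outside for two hours at 37 °C on cells capable of engulfment. Some contribution is likely, but binding alone is the less likely explanation. Trypan blue quenching of an aliquot would measure it.

The cells then pass through the HA gate. Trypsin may clip some tagged receptor, moving expressing cells into the negative population and favouring high expressers. Cells that take up DNA well may also take up particles somewhat better. These effects could alter the size of the difference, but are unlikely to produce all of it among live single cells of similar size. A cotransfected marker in both groups would give matched gates.

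Tim-4 might also make cells generally more phagocytic. That would require it to roughly double engulfment of targets it does not bind. Tim-4 acts mainly as a tether, with a cytoplasmic tail dispensable for apoptotic cell uptake, so broad activation is less plausible than improved particle capture. The vector control has also experienced lipofection.

The reasonable conclusion is that Tim-4 expression promotes uptake of both Gram-negative and Gram-positive bioparticles by LR73 cells, consistent with a scavenger-like role beyond apoptotic cell clearance. The twofold figure describes cell-associated fluorescence. Identifying a bacterial ligand would require binding assays and IgV-domain mutants, and a role for endogenous Tim-4 would require loss-of-function experiments in macrophages.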